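An inflexible criterion loses whichever true cases lack the property that it tests. In bacterial RNA sequencing, accepting only reads that align along their whole length loses short inserts, because their reads end in adapter. Sites that produce short RNAs then seem less active than they are.

In maize, insisting that every fertile descendant carry a candidate fertility-restoring mutation can lose the correct gene, because some plants have acquired another restorer. Both rules discard legitimate exceptions unexamined.

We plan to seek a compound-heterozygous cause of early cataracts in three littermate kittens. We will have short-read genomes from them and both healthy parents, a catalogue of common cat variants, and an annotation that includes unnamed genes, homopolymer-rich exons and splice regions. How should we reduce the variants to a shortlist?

Shortlisting invites a similar absolute rule, which real candidates with flawed evidence would fail. Requiring one call from each parent makes an overlooked parental allele as fatal as the adapter tail or the exceptional plant. Such misses occur near homopolymers in humans, and probably in cats, so the cataract gene could vanish. Unlike that plant, the parent still carries the variant, and its reads may show it.

1. Start from the kittens, keeping every gene, named or not, with two or more shared rare heterozygous coding or splice-region variants.
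2. Use parental calls afterward for ranking and phasing.
3. Where neither parent has a call, inspect all five alignments. Parental reads like the kittens' support inheritance, while the same signal in unrelated cats suggests an artifact.
4. Sanger sequence surviving pairs throughout the family.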